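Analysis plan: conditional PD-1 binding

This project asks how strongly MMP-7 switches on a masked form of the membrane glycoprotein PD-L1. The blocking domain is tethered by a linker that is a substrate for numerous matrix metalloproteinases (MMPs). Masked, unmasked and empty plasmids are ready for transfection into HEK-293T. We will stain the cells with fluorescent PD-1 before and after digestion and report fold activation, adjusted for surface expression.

Ordinarily one would use parental cells with marimastat as insurance, but that can understate activation. HEK-293T produces MMP-2, -11, -15, -16 and -17, enough to unmask nearly everything, and inhibition is incomplete. We will instead express and stain the protein in a sequence-verified clone lacking all five genes, after confirming normal production of unmasked PD-L1.

Support for this choice is narrow and varies between laboratories. To verify it, calculate expression-normalized leak as (undigested − mock)/(unmasked − mock). It should equal that of a length-matched control cleavable by 3C protease.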